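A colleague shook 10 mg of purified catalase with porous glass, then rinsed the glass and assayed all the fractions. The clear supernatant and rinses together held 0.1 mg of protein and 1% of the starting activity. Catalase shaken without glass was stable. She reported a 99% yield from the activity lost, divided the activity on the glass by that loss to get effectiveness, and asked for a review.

Activity loss overstates binding when agitation with a carrier leaves inactivated enzyme in solution. That requires an appreciable amount of protein to stay dissolved. Here only 0.1 mg of the original 10 mg remains, and this 1% of the protein carries 1% of the activity. There is no hidden pool of inactive catalase in the liquid.

Her calculation therefore stands. Yield is the activity lost divided by the starting activity, or 99%, and effectiveness is the activity on the glass divided by the activity lost. She can report both as written.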